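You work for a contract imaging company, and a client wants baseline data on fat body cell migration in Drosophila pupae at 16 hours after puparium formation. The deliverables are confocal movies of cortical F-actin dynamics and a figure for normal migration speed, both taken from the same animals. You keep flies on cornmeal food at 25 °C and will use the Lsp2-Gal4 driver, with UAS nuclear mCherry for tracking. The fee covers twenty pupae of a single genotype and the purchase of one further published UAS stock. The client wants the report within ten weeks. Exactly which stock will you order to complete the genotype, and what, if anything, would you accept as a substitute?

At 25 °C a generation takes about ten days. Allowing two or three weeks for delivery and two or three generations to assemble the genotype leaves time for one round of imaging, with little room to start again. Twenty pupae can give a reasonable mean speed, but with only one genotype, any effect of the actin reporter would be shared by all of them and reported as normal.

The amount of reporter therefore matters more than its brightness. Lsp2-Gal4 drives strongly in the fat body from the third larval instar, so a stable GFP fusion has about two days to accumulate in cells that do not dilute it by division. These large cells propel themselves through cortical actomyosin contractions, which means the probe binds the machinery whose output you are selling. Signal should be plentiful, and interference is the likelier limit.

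Which probe leaves speed alone in these particular cells? Lifeact, the utrophin domain and GMA, the GFP-tagged moesin tail, all bind filaments, so any could interfere. Good behavior in another tissue, at another dose, would not settle it, and neither would a handsome image.

Their ranking cannot be worked out from how they bind; it had to be measured experimentally. With Lsp2-Gal4 in pupal fat body, Lifeact-GFP tends to leave speed about unchanged despite the long accumulation. Utrophin-GFP slows the cells and produces a dense, unusually stable meshwork. GMA-GFP also alters speed, for unknown reasons, while the actin looks ordinary. The evidence is narrow and does not make Lifeact inert. Tracking red nuclei in pupae with and without the reporter would reveal a bias, though that second genotype lies outside this fee.

Order UAS-Lifeact-GFP and combine it with Lsp2-Gal4 and nuclear mCherry. Accept no other reporter as an equivalent, particularly GMA-GFP or Utrophin-GFP, since both risk distorting the baseline. A small effect remains possible, so report the speed as that of Lifeact-expressing cells.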